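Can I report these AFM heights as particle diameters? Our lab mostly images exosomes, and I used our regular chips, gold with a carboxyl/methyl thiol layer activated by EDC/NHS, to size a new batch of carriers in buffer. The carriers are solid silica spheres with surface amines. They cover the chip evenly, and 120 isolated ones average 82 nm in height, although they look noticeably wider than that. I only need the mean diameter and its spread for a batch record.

A hasty reading would take the extra width for flattening and fold it into an equivalent-sphere diameter, making your particles too large. The AFM tip broadens their outlines, and the heights are the numbers to use.

Real flattening is a concern with your lab's exosomes. Their soft membranes can spread on a partly methyl-terminated layer, and rupture or selective attachment may leave an undersized population that no calculation can fix. That is when poly-L-lysine/glutaraldehyde mica is the better starting point. Your spheres are solid silica, which will neither spread nor burst on binding, so you have no reason to change chips.

Level each image using the bare substrate, with the particles masked out. Take the height at the top of each isolated sphere, leaving out stacks and touching groups. Confirm that the vertical calibration is current and that particles stay in place between scans. Then enter 82 nm as the mean diameter, along with the standard deviation and the count of 120, and state that it was measured from AFM height in liquid.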